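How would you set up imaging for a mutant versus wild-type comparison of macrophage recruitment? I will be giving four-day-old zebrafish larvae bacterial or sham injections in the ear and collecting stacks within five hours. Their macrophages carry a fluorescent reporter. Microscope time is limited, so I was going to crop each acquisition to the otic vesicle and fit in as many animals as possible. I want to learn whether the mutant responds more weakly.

Keep the field wide, even if you image fewer animals. At this age, macrophages can reach the ear yet remain around it, because they enter less readily than at three days. Cropping would permanently discard that part of the response, along with any mutant defect it reveals.

Spend your first session on infected and sham wild types. Film several between one and five hours after injection. The pattern is known from qualitative observations with Mycobacterium marinum, so check where cells accumulate with your bacteria.

Next, measure cell density at increasing distances from the vesicle wall. The point where infected and sham values meet sets your counting zone. Settle on it before examining mutants, and acquire a little beyond it so you can test whether a smaller or larger zone changes the answer.

In the main experiment, log inside and outside cells separately and analyze their total. Compare genotypes after subtracting each one's average sham total from its average infected total. If tight cropping is essential, move the injections to three days post fertilization.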